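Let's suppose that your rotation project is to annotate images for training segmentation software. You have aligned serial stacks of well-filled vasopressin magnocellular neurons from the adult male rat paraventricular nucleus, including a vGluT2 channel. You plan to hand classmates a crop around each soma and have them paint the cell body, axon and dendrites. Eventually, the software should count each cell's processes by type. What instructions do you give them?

Tell them to open the whole series before painting anything. Your classmates expect one axon per neuron, but these cells send out roughly two to four axon-like processes, from the cell body or proximal dendrites. Paint the extras as dendrites, and the software learns that habit. It may even score beautifully, since your test labels share the mistake.

So have them follow each process outward, decide its class, and carry that label back to the crop. Does it swing laterally past the fornix, then ventromedially toward the pituitary? That's a main axon, and a cell may have two. Does it split off a main axon? That's a collateral, with no new origin. Does it start separately and either stay the same width for a long way, branch richly like fine pearl necklaces, or contain vGluT2? Label it axon-like, because whether these are real axons is still unsettled. Is it merely short and finely beaded? Label it ambiguous, apart from ordinary dendrites.

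Train on continuously traced processes, and have the program report origins and branch points by class, once with the ambiguous ones and once without.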